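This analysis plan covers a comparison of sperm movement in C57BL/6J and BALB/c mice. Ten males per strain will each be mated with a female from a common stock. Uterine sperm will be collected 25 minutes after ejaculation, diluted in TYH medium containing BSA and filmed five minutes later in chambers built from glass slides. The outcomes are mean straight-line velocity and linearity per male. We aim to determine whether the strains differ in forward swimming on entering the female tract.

Data collection will begin only after the chamber passes an adhesion test. Unlike epididymal sperm, a majority of fresh ejaculated mouse sperm bind glass by their heads even in BSA. Because bound cells still beat, routine tracking could mistake a stickier strain for a slower one. Exclusion alone would discard most cells.

Both glass faces will receive molten 0.5–1% agarose, drained and dried to a film. Chambers will have 100 µm spacers and be rehydrated at 37°C.

As this coating is unproven for our samples, fresh ejaculates from each strain will be divided between coated and plain chambers. Epididymal samples adhere too little to serve. An observer will classify motile cells as free, intermittently attached or continuously attached. Passing requires the attached classes to total approximately 10% or less, with no loss of tail activity. Failure will prompt recoating or a change to poly-HEMA, followed by retesting.

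The primary analysis will use tracks with no attachment. Attached fractions will be tabulated by male. If they differ between strains, we will restore the excluded tracks and report whether the conclusion holds.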